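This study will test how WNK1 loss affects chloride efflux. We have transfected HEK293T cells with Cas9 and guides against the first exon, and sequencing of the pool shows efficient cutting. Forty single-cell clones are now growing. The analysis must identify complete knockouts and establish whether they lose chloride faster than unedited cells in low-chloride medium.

A clone collection contains only the genotypes that survive expansion. In immortalized macrophages with a working NLRP3 inflammasome, WNK1 nulls appear to drop out, probably because ion loss triggers pyroptosis. Such projects need an inflammasome-deficient parent or Cre deletion without cloning. Our cells are HEK293T, which lack a functional NLRP3 inflammasome, so we will screen the existing clones in the standard way.

We will sequence the target in all forty and retain those with disruptive changes in every detectable allele, allowing for extra chromosome copies in this line. Absence of protein will be confirmed by immunoblot, with a gradient gel and overnight cold transfer to accommodate the size of WNK1.

We aim to compare at least three independent nulls with three unedited clones from the same transfection. Efflux rates will be measured on separate days and averaged within each clone. We will report the difference between genotypes with a confidence interval, treating the clone as the unit of replication.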